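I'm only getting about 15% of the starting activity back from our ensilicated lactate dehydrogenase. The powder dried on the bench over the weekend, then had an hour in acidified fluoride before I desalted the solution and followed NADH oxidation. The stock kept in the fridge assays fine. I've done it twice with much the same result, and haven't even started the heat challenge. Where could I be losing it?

My best bet is the hour in acidified fluoride, with drying second.

- Release is usually done around pH 4, where LDH tetramers dissociate and often recover poorly. Try pH 5 to 6 on ice, sampling over time because the silica will dissolve more slowly, and desalt straight into cold neutral buffer. Acidified fluoride contains HF, so keep to plastic tubes, the hood and your HF precautions.
- LDH also tolerates drying badly. Try a few hours in a desiccator, with 5 to 10% trehalose in the last wash. Trehalose protects on its own, so include a silica-free trehalose control in the eventual heat challenge.
- The protein may simply be missing through poor capture, incomplete release or desalting losses. Measure protein in the supernatant, washes and final sample. Normal activity per milligram points to recovery, so adjust the silica dose, release time or column loading, depending on where it went.
- Ethanol and acid from hydrolysed TEOS can do damage during ensilication. Add it slowly to cold enzyme and check that the pH stays near 7.

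The quickest test needs no new powder. Give some stock the same hour in release solution, hold a matching aliquot in neutral buffer, then desalt and assay both alongside untouched stock. If only the fluoride sample collapses, you have your main culprit. If both drop, look at desalting or dilution. If both survive, split a fresh batch and release half while wet and half after drying. Low specific activity in the wet half points to ensilication itself.

Use fresh NADH and pyruvate, and dilute into buffer containing 1 mg/mL BSA after taking your protein samples, since dilute LDH loses activity readily.

If no release condition is gentle enough, assay the washed particles as a dilute, stirred suspension against a blank without pyruvate. Diffusion will lower the apparent rate, but you can still run the heat challenge by comparing heated and unheated powder.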